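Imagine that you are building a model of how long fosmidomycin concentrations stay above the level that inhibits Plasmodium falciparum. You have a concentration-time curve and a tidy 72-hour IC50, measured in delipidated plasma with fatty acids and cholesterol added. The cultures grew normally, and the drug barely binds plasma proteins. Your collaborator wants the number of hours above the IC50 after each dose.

You will be tempted to plug that value straight in. But plasma does something besides binding drugs: it feeds the parasite. When fosmidomycin shuts down isoprenoid synthesis, salvaged lipid, probably geranylgeraniol, helps keep proteins prenylated. With only 10% whole plasma, expect an IC50 roughly three times your delipidated value.

See what that does downstream. With exponential elimination, time above the threshold equals the half-life multiplied by log2(peak/IC50). Triple the IC50 and you lose about 1.6 half-lives of coverage.

So measure the input properly. Split plasma from several donors, delipidate and dialyze one portion of each, restore fatty acids and cholesterol, and assay the pairs together. Take the geometric mean of the whole-to-delipidated IC50 ratios, and run your model with both thresholds.

Could lipid-rich albumin give you a baseline without salvage? No, it contains geranylgeraniol too. Even delipidated cultures retain some supply, perhaps from red cells or incomplete extraction.

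Present the output as a sensitivity analysis. The evidence for threefold is narrow, and an effect on treatment in patients has not been established.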